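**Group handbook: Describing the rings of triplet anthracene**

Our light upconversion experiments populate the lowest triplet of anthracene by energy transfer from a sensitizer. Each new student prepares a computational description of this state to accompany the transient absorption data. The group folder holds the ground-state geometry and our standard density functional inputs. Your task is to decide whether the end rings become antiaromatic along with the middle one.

1. **Use state-optimized CASSCF(14,14)-GIAO/6-311G(d) in Dalton at the stored geometry.** Making the whole valence π system active captures nondynamic correlation. Routine UB3LYP puts the index below roughly 10–30 ppm higher in small acene triplets, enough to make nonaromatic end rings look antiaromatic. A clean ⟨S²⟩ gives no protection.

2. **Verify the state's symmetry and leading configurations.** The CASSCF energy order can be wrong.

3. **Record NICS(1)zz = −σzz at 1 Å above each ring center.** Take z normal to the ring, and keep only the orbital shielding so that ground-state values are comparable.

4. **Treat a few ppm either side of zero as nonaromatic.** Only clearly positive values indicate antiaromaticity, and only clearly negative ones indicate aromaticity.

5. **If CASSCF is unaffordable, pair UB3LYP with UHF at the same geometry and basis.** Their errors tend to be opposite, although they are not strict bounds. Keep agreed labels, and report modest values of opposite sign together as probably nonaromatic.

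6. **Inspect isotropic NICS(0) and NICS(1).** Values near zero support a nonaromatic assignment.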